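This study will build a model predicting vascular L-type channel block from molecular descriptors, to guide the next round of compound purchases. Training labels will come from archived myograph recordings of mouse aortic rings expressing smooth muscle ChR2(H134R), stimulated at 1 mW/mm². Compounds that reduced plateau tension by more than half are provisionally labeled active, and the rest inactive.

At 1 mW/mm², even complete block may remove only about half the contraction, so true blockers could be labeled inactive. ChR2 apparently admits calcium directly, and such light also alkalinizes cells.

Because thresholds vary between lines and rigs, we will first record tension across 0.01 to 7 mW/mm² in the presence and absence of 1 µM nifedipine. The greatest intensity giving at least 95% inhibition will define our limit. Only labels remeasured beneath it will enter the model, with light capped at 0.1 mW/mm² unless intracellular pH proves stable.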